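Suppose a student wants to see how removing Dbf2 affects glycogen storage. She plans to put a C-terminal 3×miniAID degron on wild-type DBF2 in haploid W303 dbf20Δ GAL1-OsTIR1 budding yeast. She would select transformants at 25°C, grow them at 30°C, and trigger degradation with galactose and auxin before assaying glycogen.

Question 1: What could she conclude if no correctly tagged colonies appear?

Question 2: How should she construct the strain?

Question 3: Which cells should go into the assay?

**Answer 1.** A hasty verdict of "the transformation failed" would overlook that a degron can do harm before it is induced. In W303 dbf20Δ yeast, C-terminal miniAID on the temperature-sensitive allele dbf2-2 is lethal uninduced, whether there are three repeats or one. The main reason is insufficient release of the phosphatase Cdc14 from the nucleolus. It remains an open question whether wild-type DBF2 is similarly vulnerable. If it is, repeating the transformation will not help, and missing colonies alone cannot distinguish lethality from technical failure.

**Answer 2.** She should let a tetrad dissection decide the design. It should include CDC14-TAB6-1, a dominant allele that loosens Cdc14 anchoring and restores efficient growth to the tagged dbf2-2 strain.

She first makes a diploid homozygous for DBF2 and dbf20Δ, heterozygous for CDC14-TAB6-1, and carrying GAL1-OsTIR1. She tags one DBF2 copy and verifies it by sequencing. Next she sporulates the diploid and separates the four spores of each tetrad on glucose at 25°C. She genotypes the colonies and works out the dead spores' genotypes from their siblings. Untagged spores show what normal viability looks like.

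**Answer 3.** If tagged spores grow well without CDC14-TAB6-1, and also in uninduced medium at 30°C, she should use them and avoid deregulating Cdc14. If they require it, she should keep it in the experimental strain and every control, so that its effects are not credited to Dbf2 loss. If they die either way, she needs another tag position or depletion method.

With a viable strain carrying GAL1-OsTIR1, she confirms that 2% raffinose, 1% galactose and 0.1–0.25 mM indoleacetic acid stop its growth while matched untagged cells keep growing. A growth stop does not demonstrate that all the protein has disappeared. She should therefore run a western blot time course and assay glycogen at a point when Dbf2 is depleted.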